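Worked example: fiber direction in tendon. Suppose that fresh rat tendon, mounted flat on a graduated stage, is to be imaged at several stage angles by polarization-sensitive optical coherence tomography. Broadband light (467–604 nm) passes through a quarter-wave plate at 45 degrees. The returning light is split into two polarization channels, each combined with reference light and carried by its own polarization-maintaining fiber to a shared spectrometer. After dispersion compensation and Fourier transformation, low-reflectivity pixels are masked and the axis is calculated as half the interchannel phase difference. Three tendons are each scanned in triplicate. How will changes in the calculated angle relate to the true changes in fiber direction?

The axis comes from a phase difference between channels that travel in separate fibers, so we should ask whether the instrument contributes phase of its own. Each channel, however, is combined with its reference before entering its fiber. Sample and reference light then share that path, and any phase the fiber adds, including slow thermal drift, cancels in their interference. The polarization optics upstream can leave an offset between channels, but those optics stay fixed while the stage turns. To spoil the measured changes, that offset would have to vary between scans, and rotating the specimen gives it no reason to do so.

The quarter-wave plate illuminates the tendon with circular light, which favors no fiber direction. After the return trip, the relative channel amplitudes encode retardance, while their phase difference contains twice the axis angle plus a constant. The calculated angle is therefore the true angle plus a fixed offset, with a sign set by the coordinate convention. Subtracting the results at two stage positions removes the offset.

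For example, a 10 degree rotation changes the phase difference by 20 degrees and the calculated axis by 10 degrees. Comparing the same retardance band in each scan and unwrapping the 180 degree periodicity gives a straight line against stage angle, with a slope of magnitude one. Changes in calculated angle will track the true changes in fiber direction degree for degree.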